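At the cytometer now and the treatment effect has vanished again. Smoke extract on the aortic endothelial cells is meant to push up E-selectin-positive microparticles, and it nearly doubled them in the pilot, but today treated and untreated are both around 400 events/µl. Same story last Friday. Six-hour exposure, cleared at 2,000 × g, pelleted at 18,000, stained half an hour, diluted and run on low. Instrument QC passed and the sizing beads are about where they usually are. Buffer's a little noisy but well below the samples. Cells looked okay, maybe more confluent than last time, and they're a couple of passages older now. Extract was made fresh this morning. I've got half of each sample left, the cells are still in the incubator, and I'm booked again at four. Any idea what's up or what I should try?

My best bet is that the older, denser cells are responding less, with weaker extract next. Before four, I'd check the cells and rule out a counting problem:

- Run the leftovers at three further twofold dilutions. Counts should halve each time. If they don't, swarming could be hiding the difference, so dilute further.
- Run antibody in buffer alone, plus sample with 0.1% Triton. If either approaches 400 events/µl, you're mostly counting background. Spin the antibody at 18,000 × g for 10 minutes and restain any unstained material.
- Compare the threshold and gates with the pilot, since small shifts can lose dim particles despite passing QC.
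- Stain treated and untreated cells for E-selectin, lifting without trypsin. Both low suggests weak extract or unresponsive cells, while both high suggests baseline activation. Clear induction points to particle release, recovery or detection.

If you have a spare well, add 10 ng/ml TNF-α now, as it needs about four hours.

Next time, compare pilot-passage and current cells at the pilot's density, using half, usual and double extract doses plus TNF-α. If only younger cells respond, cap the passage number. If only TNF-α works, suspect the extract. Even fresh batches vary, so match absorbance at 320 nm and use within 30 minutes.

If the cells respond but particle counts stay flat, stain an equal amount of identically prepared particles from E-selectin-negative cells. Similar counts suggest antibody sticking nonspecifically to particles, which the buffer and Triton controls miss.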